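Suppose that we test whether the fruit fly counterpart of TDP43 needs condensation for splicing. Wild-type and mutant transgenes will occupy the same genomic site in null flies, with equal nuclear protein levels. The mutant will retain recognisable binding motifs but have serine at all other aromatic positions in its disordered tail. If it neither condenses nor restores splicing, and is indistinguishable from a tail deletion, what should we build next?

Transgene dosage would ordinarily be the first worry, but equal nuclear levels dispose of it. More troubling is the use of a wholesale change to test a single property. Functions often rely on common components, so removing those components can produce a defect much larger than the targeted function explains. Simulated neural networks show the same reasoning error: scrambling their connections erases learned structure but probably destabilises firing too, making that structure seem more valuable than it is.

In the fly, the blanket substitution is the scramble, and any aromatic with a separate role in splicing would be an unintended loss. We could then declare condensation necessary when it is not.

Human TDP43 gives good reason to check. Even with its conserved helix preserved, it splices poorly without two flanking tryptophans, yet still forms droplets. Converting only its phenylalanines to serine has the opposite outcome, blocking condensation while largely retaining splicing. The fly protein may divide these jobs differently.

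Count each aromatic type outside the binding motifs, and replace only the commonest with serine. Extend the change only if condensates remain, and build separate mutants for the rarer types. Screen condensation at matched concentrations before making flies, then measure several endogenous exons. A variant that condenses but fails would suggest another role for its residues, while one that rescues without condensing would argue against the requirement.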